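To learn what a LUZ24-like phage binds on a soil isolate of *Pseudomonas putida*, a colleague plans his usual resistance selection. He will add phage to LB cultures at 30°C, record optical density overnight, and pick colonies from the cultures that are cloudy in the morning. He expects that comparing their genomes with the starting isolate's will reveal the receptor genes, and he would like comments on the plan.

A cloudy culture may never have been cleared. On *P. aeruginosa* PAO1, two closely related LUZ24-like phages kill too weakly in LB to select mutants, but clear the strain in acetate minimal medium and select mutants lacking the Psl receptor. Results differ among labs, and in *P. putida* this is only a possibility to check.

He should run triplicates in LB and MOPS medium with 20 mM acetate, calcium chloride and ferrous chloride, starting at 10⁵ CFU/mL with and without one phage per cell. Hourly OD600 readings for 24 hours will show whether infected cultures clear while controls grow.

The cause is unsettled. Growing PAO1 carries much less surface Psl in LB, which may limit killing. However, an O-antigen-deficient mutant is killed there without extra Psl, and altered shielding or slower growth could explain the clearing in acetate. His curves cannot separate these explanations, and the choice rests on killing whichever is right.

He should select where the phage clears, preferring LB if both work and trying other conditions if neither does, then confirm candidates by adsorption and complementation.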